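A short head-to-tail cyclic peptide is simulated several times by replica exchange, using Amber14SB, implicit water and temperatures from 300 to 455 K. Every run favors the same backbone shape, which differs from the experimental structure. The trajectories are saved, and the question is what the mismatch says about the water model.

Blaming the water would mistake reproducibility for equilibrium. Ring closure can force neighboring ψ angles to flip together, making the escape rate k tiny even at 455 K. A run of length t stays trapped with probability about exp(−kt). Repeats share k, so when kt ≪ 1 they agree regardless of the basin's stability.

Therefore vary what governs escape. Separately try a hotter ladder, simulated tempering and Amber96 ψ parameters, looking for reversible flips. To predict the structure, pool equal frame counts from different protocols and take the largest cluster, since wrong basins tend to differ while the native one recurs.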